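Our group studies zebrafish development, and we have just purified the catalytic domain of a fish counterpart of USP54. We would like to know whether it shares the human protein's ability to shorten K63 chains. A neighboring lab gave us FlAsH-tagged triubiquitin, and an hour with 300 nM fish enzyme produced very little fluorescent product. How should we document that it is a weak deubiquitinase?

Hold off on calling it weak until you have seen it act on dye-free chains. FlAsH suppresses the activity of human USP54. Whether it affects your fish protein is unknown, but it could account for this gel, and simply loading more enzyme would leave the question unanswered.

Set up unlabeled and FlAsH trimers at 3 µM each, with identical enzyme and buffer, and sample across an hour. Read both by Coomassie so that detection is the same. If only the labeled reaction is sluggish, the substrate is misleading you. Tagged trimer lacking dye will test the tag, while unlabeled trimer with added FlAsH will test free dye. If both are slow, raise the enzyme until unlabeled cleavage is measurable, then repeat the comparison.

For comparing species, you need a label that the human enzyme tolerates anyway. Put TAMRA–maleimide on a sole cysteine at the proximal ubiquitin's C terminus, remove unreacted dye, and verify that each enzyme handles it like unlabeled trimer. Then compare apparent rates by fitting the proportion still intact to exp(−k_obs·t).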